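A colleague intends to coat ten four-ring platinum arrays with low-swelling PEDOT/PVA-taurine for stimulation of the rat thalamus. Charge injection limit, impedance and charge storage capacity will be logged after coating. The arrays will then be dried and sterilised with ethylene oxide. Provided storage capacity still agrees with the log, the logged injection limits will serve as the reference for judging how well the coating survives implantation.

Take the reference injection limit after sterilisation and full rehydration. This coating has a lower limit once dried and sterilised, yet its storage capacity initially looks the same. The proposed check would therefore pass the arrays, overstate their available charge and leave implantation to take the blame for a processing loss.

Revise the procedure as follows.

1. Give the coated arrays 24 hours in buffered saline, then log all three measurements.
2. Determine the injection limit with charge-balanced biphasic pulses held at 100 microseconds per phase. Read the voltage as the cathodic phase ends and subtract the access voltage. Step up the current until the result is −0.6 V against Ag/AgCl. The limit equals current × phase width ÷ geometric area.
3. Dry for a minimum of 24 hours, sterilise and aerate. Soak for a further 24 hours and take all three measurements again. This is the change that matters most.
4. Average the four rings on each array and divide its new mean by its original mean. That shows how much these particular arrays retain. There is no need to identify the cause of the loss to use the new value.
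5. Advance test arrays into 0.6% agarose at 2–6 mm/s. Little electrical change is expected, but examine them visually, since normal readings can hide detachment elsewhere. A single dry insertion is workable for this coating, though it is not shown to be better in tissue, where detachment remains possible.
6. Check polarisation after implantation, because saline results do not define safe tissue limits. Injection limit testing of coated electrodes can cause severe adverse effects in awake rats. Use light anaesthesia and 25 microsecond pulses, exceeding neither 2 mA nor bare platinum's limit. Compare only equal pulse widths, which means adding a 25 microsecond reading at step 3.

Keep the original log for monitoring fabrication, and proceed with step 3 as the pre-implant reference.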